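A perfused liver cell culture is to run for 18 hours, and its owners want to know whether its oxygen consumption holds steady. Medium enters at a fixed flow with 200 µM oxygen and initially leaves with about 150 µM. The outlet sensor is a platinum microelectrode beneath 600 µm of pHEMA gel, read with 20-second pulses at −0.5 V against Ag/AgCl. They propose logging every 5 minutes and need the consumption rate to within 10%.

Every pulse yields a current magnitude I = SC, where S is sensitivity and C is oxygen concentration. Resting between pulses replenishes oxygen, but does not keep S constant, because pulsing under thick pHEMA can itself raise sensitivity.

Suppose each pulse adds k percent. A run of duration T at interval Δ contains T/Δ pulses, so by the end:

Apparent C = true C × (1 + kT/(100Δ)).

Holding the error below E percent therefore requires Δ ≥ kT/E. A provisional k is 0.1, which implies roughly 70% a day at 2-minute intervals and a few percent at hourly ones.

Consumption equals flow × (inlet − outlet concentration). A tenth of the 50 µM difference is 5 µM, or about 3.3% of the outlet value. Thus Δ ≥ 0.1 × 1,080 / 3.3, or about 33 minutes. The proposed 216 pulses would inflate the outlet by around 30 µM, making steady cells appear to lose over half their respiration.

The procedure follows from this.

1. Choose hourly readings, or about 35 minutes if more are needed. The gel takes nearly 40 minutes to reach 90% of a step, so little is lost.
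2. Verify k, since the linear scaling is only weakly established. Hold at least three sensors at the faster interval and three hourly for 18 hours in protein-free buffer, with oxygen and temperature fixed.
3. Fit the mean magnitude of each pulse's final 5 seconds against time. Then k = 100 × slope × Δ / initial magnitude, and similar values in both groups support the model.
4. Increase Δ if drift or scatter is too large. Sensors drift unequally, which defeats a common correction.
5. Bracket the culture run with air-saturated readings. Gains point to pulsing and losses to fouling. Protein can hide a gain, so also compare sparsely pulsed sensors in medium and buffer.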